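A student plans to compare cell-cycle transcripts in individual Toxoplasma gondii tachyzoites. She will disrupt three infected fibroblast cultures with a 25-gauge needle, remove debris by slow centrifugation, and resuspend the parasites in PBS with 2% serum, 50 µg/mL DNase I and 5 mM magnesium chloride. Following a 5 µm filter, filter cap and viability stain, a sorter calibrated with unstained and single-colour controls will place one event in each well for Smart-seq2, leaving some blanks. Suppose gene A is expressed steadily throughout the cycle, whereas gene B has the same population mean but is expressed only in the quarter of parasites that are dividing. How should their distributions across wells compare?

Equal population means require gene B, expressed in a quarter of parasites, to reach about four times gene A's level in those cells. The question is whether preparation preserves that contrast.

Needle passage breaks host cells and separates parasites, but also releases sticky DNA that could create doublets. DNase and magnesium digest that DNA, serum reduces adhesion, and the filters remove clumps. Even a rough 5% rate of random doublets would raise B-positive wells only from 25% to about 26%. Erasing the contrast would require several parasites in most wells, which is implausible here.

The additives have other activities: DNase could attack primers and cDNA, serum contains RNases, and magnesium promotes RNA cleavage when heated. However, intact parasites exclude these enzymes and the viability dye, and only nanolitres, mostly sheath fluid, reach each well. Dilution, RNase inhibitor and heating before reverse transcription make important carryover damage unlikely.

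Shear, slow centrifugation and the 5 µm filter could preferentially remove larger dividing parasites, while prolonged time in PBS could alter transcription. Yet daughters form inside a mother only a few micrometres wide, so prompt, cold handling should at most modestly shift the dividing fraction.

Gene A should therefore show one broad distribution across occupied wells, with some technical zeros from the tiny RNA input. Gene B should be at or near zero in roughly three quarters, with the remaining quarter averaging about four times A's level. Their means should be similar, but B should have much greater variance, with its positive wells also expressing other division genes.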